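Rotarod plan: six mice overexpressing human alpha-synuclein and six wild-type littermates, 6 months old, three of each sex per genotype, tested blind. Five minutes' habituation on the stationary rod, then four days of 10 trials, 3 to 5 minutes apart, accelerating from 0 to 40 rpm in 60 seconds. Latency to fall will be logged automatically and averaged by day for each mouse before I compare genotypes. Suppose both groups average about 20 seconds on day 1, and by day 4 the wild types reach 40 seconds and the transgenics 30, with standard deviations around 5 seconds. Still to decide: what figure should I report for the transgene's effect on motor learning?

Learning is best expressed as each mouse's improvement from day 1 to day 4, which here averages 20 seconds in wild types and 10 in transgenics.

Body weight could confound this, because heavier mice tend to fall sooner and the transgene may alter weight. To explain your result, though, it would have to cost 10 seconds on day 4 while costing nothing on day 1. With equal starting latencies, littermate controls and balanced sexes, that is unlikely. Recording weights is an easy check.

A motor limitation that appears only at higher speeds could also restrict improvement. The transgenics fall at about 20 rpm on day 4 and the wild types at about 27 rpm, both well below the apparatus maximum. Matching day 1 performance argues against a gross motor deficit, although a subtle one is something any rotarod learning measure can include.

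I would report that transgenics improved by 10 seconds less than wild types, or about half as much, equivalent to roughly 7 rpm. If the individual gains also have a standard deviation near 5 seconds, the standard error of the difference is about 2.9 seconds and the 95% confidence interval is roughly 4 to 16 seconds. Calculate the actual interval from the twelve individual gains, and show the four-day curves with the genotype-by-day interaction. It is reasonable to describe this as impaired rotarod motor learning.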